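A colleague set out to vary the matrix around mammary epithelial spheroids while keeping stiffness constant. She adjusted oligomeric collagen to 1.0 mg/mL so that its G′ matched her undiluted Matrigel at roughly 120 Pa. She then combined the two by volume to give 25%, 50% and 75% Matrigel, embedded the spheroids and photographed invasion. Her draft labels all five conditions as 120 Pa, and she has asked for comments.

The label is justified only for the pure gels. Her 25% blend probably retains its stiffness, but the 50% and 75% blends are likely softer than both. Their collagen is down to 0.50 and 0.25 mg/mL, and dilution and lost fibril connectivity outweigh any support from Matrigel. Evidence for the dip's exact position is limited, so she should run triplicate rheometry on each blend. Where G′ drops, invasion differences cannot be assigned to composition alone. She should remake the blends at one final collagen concentration from stronger stock and check them again.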